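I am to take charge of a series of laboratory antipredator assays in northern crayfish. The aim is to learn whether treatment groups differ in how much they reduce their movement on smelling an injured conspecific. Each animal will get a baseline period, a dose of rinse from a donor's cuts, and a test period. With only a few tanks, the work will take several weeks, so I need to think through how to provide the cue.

I should freeze one batch and dilute it as needed, provided it passes a check in my animals. Killing a donor daily assumes that frozen cue is useless, yet this rinse still works after about a month at −20°C, even at one donor per 10 L.

I'll euthanize at least three donors, including males and females, and cut through each claw's palm and between abdominal segments 1–2, 3–4 and 5–6. Washing both faces of each cut with 10 mL of water apiece gives me 100 mL per donor. I'll filter and pool that, then immediately freeze a tube for each day, to be kept no longer than about a month.

On a testing day I'll thaw a tube, dilute it tenfold to a hundredfold, and dose at 20 mL per 10 L of tank water within 3.5 hours. I won't stretch it further, as the response vanishes at around a thousandfold.

Since labs disagree on how well frozen cue performs, a trial batch comes first. I'll store it as long as the experiment will last, then set it against water and fresh rinse, with both rinses at my working dilution. Food odour goes in before the baseline and again before the test to keep the crayfish moving, and each animal serves as its own reference.

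Why would the rinse still work after freezing? The reason isn't known. Something in this species or in wound rinse might protect the cue, or much of it might be destroyed with enough left over to act. Either way, the dose I actually use is the one to check.

If neither rinse slows the animals, I'll rethink the dose and assay. If thawed lags behind fresh, I'll use it stronger or go back to fresh. If it keeps up with fresh and beats water, I'll run the series from the freezer.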